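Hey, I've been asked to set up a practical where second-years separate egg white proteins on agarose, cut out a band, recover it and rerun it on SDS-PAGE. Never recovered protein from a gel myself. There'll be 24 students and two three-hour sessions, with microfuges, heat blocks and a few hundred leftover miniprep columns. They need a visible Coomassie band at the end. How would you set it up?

Use native agarose and recover ovalbumin by freezing and spinning the slice. It makes up over half of egg white protein, so even poor recovery gives a visible band. The miniprep columns serve only as filters here, so leave out the kit buffers and keep the flow-through.

For twelve pairs, precast the gels and dilute egg white tenfold in running buffer, then spin it clear.

In session one:

- Load 20 µL with glycerol and bromophenol blue in duplicate on 1% agarose in Tris-glycine, pH 8.3, without SDS.
- Run at 100 V for about 45 minutes. Ovalbumin moves towards the anode.
- Stain one lane with rapid Coomassie and use it to cut the unstained twin, since fixing hinders recovery.
- Freeze the slices until next time.

In session two:

- Thaw, crush and spin each slice through a column for five minutes at about 10,000 g.
- Heat 15 µL with 5 µL of 4× reducing sample buffer at 95 °C for five minutes.
- Run on 12% SDS-PAGE beside a marker and 1:200 egg white, then rapid stain. Expect a band near 45 kDa.

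Rehearse once, noting the band's position relative to the dye in case the guide lanes clear slowly, and keep spare eluate. If the columns retain too much protein, melt slices in sample buffer and load them hot.

To teach binding and elution instead, pilot melting slices in a final 5 M NaI and 1 M NaCl. Add fresh 1% DTT before heating, or much of the protein stays stuck on the silica. Bind, rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris, pH 8.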